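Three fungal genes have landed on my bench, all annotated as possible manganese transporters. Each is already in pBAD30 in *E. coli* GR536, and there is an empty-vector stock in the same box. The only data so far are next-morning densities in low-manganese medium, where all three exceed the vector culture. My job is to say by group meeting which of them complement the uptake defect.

Normally I would compare each density with empty vector, but that assumes the vector is harmless. Intact pBAD30 promotes lysis through GR536's ϕ80 prophage, and disrupting its cloning site reduces this. All three genes could win merely by being inserts.

Above all, I need plasmid-free and inactive-insert cultures. If they match my candidates and only empty vector suffers, the rescue is probably spurious. I will take six-minute readings in limited and replete media, checking linear plots for dips below about OD600 0.25 before regrowth hides them.

Near any stall, I will count viable cells and spot tenfold supernatant dilutions on sensitive and matched Δ*fhuA* lawns. Only the sensitive lawn should show ϕ80 plaques, and PFU/mL equals plaques × fold dilution / mL spotted.

If needed, I will remove the host's resistance cassettes with FLP to reduce lysis and adopt the inactive-insert baseline. The prophage persists and the mechanism is unknown, so I must recheck that baseline against plasmid-free cells. Only genes that beat it specifically in low manganese will count as complementing.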